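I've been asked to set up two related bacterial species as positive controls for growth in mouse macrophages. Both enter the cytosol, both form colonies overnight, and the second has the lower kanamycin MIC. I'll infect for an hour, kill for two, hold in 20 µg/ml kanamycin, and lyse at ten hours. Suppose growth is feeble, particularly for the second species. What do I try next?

Before adding more bacteria, I should think about those seven hours in which something meant for the outside of the cells stays in contact with them. Living cells sample their surroundings, so an agent that is largely excluded during a brief treatment may get in during a long one.

My macrophages probably take in kanamycin by pinocytosis. Even a dose that barely kills in medium can lower intracellular counts, and the more sensitive species would lose most. I could reject a perfectly good control as a poor grower.

So the next run omits the maintenance dose. I'll find the lowest concentration that kills both species completely within two hours, apply it, and wash three times with 1 ml of warm drug-free medium per well of a 24-well plate. After I lyse the baseline wells, the rest get 500 µl of medium with no antibiotics, not even penicillin and streptomycin. I'll plate supernatants after washing, midway and before final lysis, and accept any improved growth only if those counts stay small beside the lysate counts.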